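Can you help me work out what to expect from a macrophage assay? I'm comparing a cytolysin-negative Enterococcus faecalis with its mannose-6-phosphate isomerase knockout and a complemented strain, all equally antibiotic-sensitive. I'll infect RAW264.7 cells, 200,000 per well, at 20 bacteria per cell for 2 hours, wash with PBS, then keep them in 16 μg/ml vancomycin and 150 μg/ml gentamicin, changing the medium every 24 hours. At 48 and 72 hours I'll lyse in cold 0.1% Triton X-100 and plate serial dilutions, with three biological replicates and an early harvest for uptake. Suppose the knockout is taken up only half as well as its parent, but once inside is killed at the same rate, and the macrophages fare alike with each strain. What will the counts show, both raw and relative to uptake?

Let's start with 200,000 macrophages and 4 million bacteria per well. As a rough illustration, if we recover 400,000 parent bacteria at the early harvest, we get 200,000 knockout bacteria. Equal killing then multiplies both by the same fraction. With 10% left at 48 hours, we have 40,000 versus 20,000, and with 3% left at 72 hours, 12,000 versus 6,000.

Could we run out of colonies? Plating a tenth of the lysate, we need roughly 300 survivors per well for a good count. That allows a several-hundredfold decline, and E. faecalis persists well in macrophages, so we should stay in range.

Could the antibiotics distort things? Gentamicin slowly enters macrophages over days and may add to intracellular killing, but our strains are equally sensitive, so this changes both curves together. Likewise, RAW264.7 cells can double several times in 72 hours and become crowded or detach. Since they fare alike with each strain, those losses are shared. We should use counts per well, because macrophage division would dilute counts per cell.

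So we expect raw knockout counts to be about half the parent's at uptake, 48 hours and 72 hours, giving parallel curves about 0.3 log apart. Dividing each strain by its own early count removes that gap, so percentage survival is the same. The complemented strain should match the parent on both measures if complementation is complete. We would read this as reduced uptake with unchanged intracellular survival.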